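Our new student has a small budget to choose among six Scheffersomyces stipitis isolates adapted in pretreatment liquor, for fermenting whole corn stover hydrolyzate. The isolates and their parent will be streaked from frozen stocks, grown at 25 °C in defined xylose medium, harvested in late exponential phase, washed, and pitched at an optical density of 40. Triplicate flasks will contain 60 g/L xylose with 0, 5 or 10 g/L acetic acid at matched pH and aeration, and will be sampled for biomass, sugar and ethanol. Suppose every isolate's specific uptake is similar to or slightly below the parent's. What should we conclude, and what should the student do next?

We could read this as failed adaptation, but would these flasks reveal the improvements we care about? Pretreatment liquor selects for coping with furans and phenolics as well as acetic acid. Whole hydrolyzate also contains plenty of glucose, so the cells must switch to xylose after ethanol has accumulated and while inhibitors are present. Our assay contains only the xylose and the acetic acid.

Could handling have erased a difference? Reversion seems unlikely after so little growth from frozen stocks, and matched pH and harvest phase make the comparison fair. Oxygen limitation is more plausible, because at an optical density of 40, uptake per cell may largely reflect the same limited oxygen supply in every flask.

The preculture worries us more. Cells grown on xylose arrive with their transporters and enzymes already made, and at that density they hardly need to grow. If acetic acid mainly hinders growth or the induction of those enzymes after glucose, we have spared the parent the very step at which it might fail. An isolate that handles the switch much better could look identical here, or slightly slower if tolerance carries a cost. We cannot be sure that any isolate has that advantage, but more replicates of this design would not tell us.

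So we should conclude only that the isolates show no uptake advantage as dense, already induced cells, and discard none on that basis. The student should put the remaining money, or ideally the money for these flasks, into comparing all six with the parent in the actual whole hydrolyzate, at the pitch intended for the process. That takes 21 flasks in triplicate, followed through glucose exhaustion, and we would choose the isolate that then finishes the xylose soonest without sacrificing ethanol yield.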